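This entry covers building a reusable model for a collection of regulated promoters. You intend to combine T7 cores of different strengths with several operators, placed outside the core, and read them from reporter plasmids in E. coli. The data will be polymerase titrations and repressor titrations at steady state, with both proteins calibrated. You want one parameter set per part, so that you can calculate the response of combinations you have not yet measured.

What to watch for: a competitive-binding fit will promise more repression than you get, especially on strong cores. T7 transcription continues at saturating repressor, by an unknown mechanism, leaving an operator-dependent floor that rises with drive.

Checks: read every assembled promoter without polymerase to find its background, and discard operators that drive expression alone. Make sure repressor expression keeps rising along the plateau, because a saturated inducer can imitate a floor.

Correction: put a leak term outside the binding fraction:

G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx.

G is output, R is repressor level, and drive x is polymerase level divided by the core's activation constant, K_A. Obtain background β, amplitude α, exponent m and each K_A without repressor. Then fit K_R, n and δ at fixed drive, separately for each repressor and operator arrangement. These parameters carry across cores over about a hundredfold range of drive.

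Decision: if output reaches the no-polymerase reading, omit δ at that drive only. If it stays higher, predict a very different core and compare on a log scale. Reuse δ when the floors agree, and measure each condition when they do not.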